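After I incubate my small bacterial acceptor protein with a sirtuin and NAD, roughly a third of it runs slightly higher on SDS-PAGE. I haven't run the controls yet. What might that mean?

The two main candidates are ADP-ribosylation and deacylation. ADP-ribosylation adds about 541 Da and can visibly shift a small protein. Some bacterial sirtuins, the SirTM class, do this to lipoylated GcvH-like acceptors. If your acceptor started out acylated, deacylation could also move it up despite the lost mass. Small acidic proteins bind SDS poorly, and unmodified E. coli GcvH runs above its octanoylated form, though other proteins and acyl groups may differ.

1. Run reactions without NAD, without sirtuin and with a catalytic mutant, plus sirtuin alone. The new band should require acceptor, NAD and active enzyme. Include unmodified acceptor, which a deacylated product should match.
2. Get an intact mass. A gain of 541 Da supports ADP-ribosylation, whereas losing 42, 126 or 188 Da indicates deacetylation, deoctanoylation or delipoylation. Alternatively, blot with an ADP-ribose detection reagent.
3. Run a time course, then add fresh enzyme and NAD. A persistent plateau suggests only a third is competent, perhaps through incomplete lipoylation.

Avoid boiling, since some ADP-ribose linkages are labile.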